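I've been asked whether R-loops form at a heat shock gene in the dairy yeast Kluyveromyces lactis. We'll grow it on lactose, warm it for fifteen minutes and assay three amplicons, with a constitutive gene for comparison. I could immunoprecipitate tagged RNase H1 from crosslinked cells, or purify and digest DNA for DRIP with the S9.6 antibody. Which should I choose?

The routes differ in when the target is secured. In the second, a reversible pairing has to last through a long preparation before anything takes hold of it. Such handling removes the weakest associations first, so a durable control can pass while the subject disappears. Yeast stress granules come to mind: a protein can form visible foci under mild heat yet be missing from the centrifuged granules, probably because it lets go during lysis. The standard markers stay put.

My constitutive gene would be that reassuring marker. In Saccharomyces, DRIP can detect such a gene and still miss heat-induced hybrids, probably because they don't survive extraction unfixed. That rests on one induced gene, so for our yeast it's only a suspicion, but I couldn't trust a negative.

I'll take the first route, R-ChIP. Starting from the Saccharomyces conditions, I'll fix cells expressing FLAG-tagged RNase H1 with 1% formaldehyde for ten minutes at their culture temperature, before any spin, then quench with 0.27 M glycine, lyse, sonicate and collect on anti-FLAG beads. I'll count enrichment as indirect evidence of hybrids only if it exceeds unwarmed cells, an intergenic region and warmed cells carrying empty vector.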